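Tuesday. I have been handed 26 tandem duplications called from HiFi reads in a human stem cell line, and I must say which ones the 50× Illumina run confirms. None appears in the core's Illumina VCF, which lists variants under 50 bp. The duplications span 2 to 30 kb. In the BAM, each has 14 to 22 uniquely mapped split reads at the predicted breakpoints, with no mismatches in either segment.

I should confirm these from the split reads in the ordinary way. If junction reads were missing, I would have to build accurate alternative alleles and measure both junction distinctiveness and error-free coverage, because poor sequencing can hide a perfectly recognisable breakpoint. Here, every junction has over a dozen clean split reads, so it is evidently both recognisable and well sequenced. The VCF simply covers smaller variants. I will check that the split orientations fit tandem duplications, run our standard structural variant caller and send back the read counts.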